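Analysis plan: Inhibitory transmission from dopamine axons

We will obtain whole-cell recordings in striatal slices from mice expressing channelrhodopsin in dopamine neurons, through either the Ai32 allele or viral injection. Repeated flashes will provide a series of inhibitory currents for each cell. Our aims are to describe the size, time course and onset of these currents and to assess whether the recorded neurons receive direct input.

All latency analyses will be stratified by expression route. Ai32 responses begin later than viral responses in both dorsal striatum and accumbens, so merging them would introduce a technical offset. Illumination, temperature and receptor blockers will be uniform, although that does not eliminate the offset.

Latency will be the time from light onset to current onset in a single sweep. Each cell will contribute its mean latency and, as a separate outcome, the standard deviation of its latencies (jitter). Low jitter will not justify merging, since a fixed delay leaves it unchanged. Similar jitter across routes is established only for dorsal striatum and will not be assumed in accumbens. Amplitude, kinetics and rundown are similar across routes and will be pooled.

Directness will be assessed against a known monosynaptic connection recorded with the same route and conditions. Comparable latency with low jitter will count as supporting evidence, without constituting proof. Late, variable responses with failures will prompt tests at different light powers. No connection will be classified as polysynaptic on delay alone.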